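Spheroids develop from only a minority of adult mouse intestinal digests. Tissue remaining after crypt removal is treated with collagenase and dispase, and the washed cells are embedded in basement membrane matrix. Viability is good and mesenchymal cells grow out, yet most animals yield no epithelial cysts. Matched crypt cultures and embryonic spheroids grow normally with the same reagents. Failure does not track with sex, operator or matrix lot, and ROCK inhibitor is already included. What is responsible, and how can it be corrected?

Most likely, direct embedding is responsible. Adult small intestinal wall cells form spheroids much more reliably if they attach on top of gel first, possibly because spreading mimics injury. Crypts and embryonic spheroids don't need this.

Set 150 to 200 µL Matrigel per well of a 24-well plate and add cells in 250 µL liquid EGF/Noggin/R-spondin medium. After an hour at 37°C, gently remove the liquid and cover with 100 to 150 µL gel. Once set, add that medium with 10 µM Y-27632, switching to basal medium after 48 hours. Expect cysts around day six, then passage into ordinary domes.

Confirm the benefit by dividing three digests between this method and domes, scoring through day 14. If both fail, consider these:

1. Founders are lost during preparation. Harsh stripping removes them, incomplete digestion leaves them trapped, and straining discards clusters. Stain the digest and residue for EpCAM. Standardise the segment, EDTA time and shaking, try gentler stripping, sample the digest at 20, 40 and 60 minutes, and plate unfiltered fragments densely.
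2. Founders lack signals. Test 50% Wnt3a conditioned medium and 1 µM PGE2 for the first week.
3. Mesenchyme overruns the gel. If it contracts or degrades early, preplate the digest for 30 to 60 minutes and seed the unattached cells.

If yields stay low, sort and concentrate EpCAM-positive cells, or grow crypts in L-WRN medium if any cystic epithelium will do. Gentler stripping and Wnt also favour ordinary crypt cells, so check that rescued lines keep growing as spheres without mesenchyme or added growth factors.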